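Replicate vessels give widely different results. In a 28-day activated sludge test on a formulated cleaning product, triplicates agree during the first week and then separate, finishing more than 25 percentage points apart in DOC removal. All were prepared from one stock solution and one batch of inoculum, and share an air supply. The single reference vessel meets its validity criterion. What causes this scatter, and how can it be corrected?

The likeliest cause is uneven adaptation. The easy ingredients disappear everywhere in week one, then the slower ones depend on scarce degraders that establish at different times in each vessel. One reference vessel on an easy substrate won't reveal this.

- Adaptation shows as similar curves with different lags. Use fresh, well-mixed sludge at the highest concentration your method allows, and extend the run to see whether the laggards catch up.
- Uneven aeration is next, because a shared supply doesn't divide equally. Give each vessel a needle valve and flowmeter, keeping DO above 2 mg/L and the sludge suspended.
- Foaming and evaporation can strand material on the walls or concentrate the liquor. Aerate gently, return deposits and top up by weight before sampling.
- pH can drift, especially once nitrification starts. Check twice weekly and hold it within your method's range.

First compare DO, pH and volume across the vessels, and reanalyse DOC with rinsed filters. If those agree, split the slowest culture and seed half with a little washed sludge from the fastest. If only that half takes off, adaptation is the answer.

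Repeat with four or five replicates, halving the dose if the product contains a biocide. Report every curve, since your spread exceeds the 20% limit in OECD 301, if that applies.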